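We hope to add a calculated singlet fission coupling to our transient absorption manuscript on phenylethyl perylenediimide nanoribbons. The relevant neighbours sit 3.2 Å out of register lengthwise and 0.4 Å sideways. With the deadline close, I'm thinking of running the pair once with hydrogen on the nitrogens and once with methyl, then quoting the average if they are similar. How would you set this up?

Spend that time on one dimer with ethyl groups. For your dye in this arrangement, hydrogen and methyl each give a coupling roughly 40% below the full-chain value, so their average would be just as wrong. The excitation energies would still look fine.

Keep the first two carbons of every chain in their crystal positions, replace each phenyl with hydrogen, and leave the slips and spacing alone. This gets within about a tenth of the phenylethyl coupling, an accuracy I would claim for this packing only. Quote that result and state the ethyl substitution in your methods.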